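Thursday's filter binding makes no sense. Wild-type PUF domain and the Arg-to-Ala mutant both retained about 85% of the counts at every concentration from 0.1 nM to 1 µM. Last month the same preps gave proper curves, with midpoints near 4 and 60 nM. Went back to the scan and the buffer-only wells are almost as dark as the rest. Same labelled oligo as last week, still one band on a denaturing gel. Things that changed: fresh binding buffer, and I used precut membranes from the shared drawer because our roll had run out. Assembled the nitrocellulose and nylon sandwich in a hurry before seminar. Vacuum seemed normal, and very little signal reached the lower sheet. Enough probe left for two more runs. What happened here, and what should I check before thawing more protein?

Most likely you had nylon on top, either because the sandwich was reversed or because the precut sheets weren't nitrocellulose. Charged nylon captures free RNA, which explains the dark buffer-only wells, the flat 85% and the nearly blank lower sheet. Since it happens without protein, there's no reason to blame your preps.

A distant second is the fresh buffer, where a wrong stock, far too much magnesium or omitted competitor could make the RNA aggregate or stick.

I'd check in this order:

1. Look at the drawer packaging and Thursday's sheets, if you kept them. Dry nitrocellulose is brittle and tears easily, whereas nylon is tough. Supported nitrocellulose is also tough, so trust the label over the feel.
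2. Borrow clearly labelled 0.45 µm nitrocellulose and charged nylon. Mark each in pencil, soak in binding buffer for 20 to 30 minutes, and assemble so that the sample meets the nitrocellulose first.
3. Filter probe alone in duplicate, in Thursday's buffer and in old or independently remade buffer. Repeat with a drawer sheet on top. A tenth of your usual counts with a longer exposure will barely touch your supply.
4. Scan both layers. You want only a few percent of the counts on top. If only the drawer sheet retains RNA, replace those membranes. If retention follows Thursday's buffer, remake it from checked stocks. If everything passes through, Thursday's stack was almost certainly reversed.

If RNA sticks even to known nitrocellulose in good buffer, heat the probe in water or TE at 90 °C for two minutes, chill, spin and retest, since a denaturing gel can miss aggregates. Should that fail, use the remaining probe for a gel shift.

Once the blank is clean, thaw wild type and try 0, 4 and 100 nM. You should see background, roughly half-maximal binding and a plateau. Then run both full curves the same day, using that aliquot for the wild type.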